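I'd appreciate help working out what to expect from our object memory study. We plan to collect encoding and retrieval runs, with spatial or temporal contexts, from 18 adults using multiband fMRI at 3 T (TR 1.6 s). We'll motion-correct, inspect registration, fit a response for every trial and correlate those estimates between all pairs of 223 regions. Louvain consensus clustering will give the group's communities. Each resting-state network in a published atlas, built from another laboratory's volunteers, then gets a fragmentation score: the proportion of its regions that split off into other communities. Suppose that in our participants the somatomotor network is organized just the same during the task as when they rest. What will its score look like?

I notice that the score compares your task communities with other people's resting networks, so I first wonder whether differences in participants, scanner and analysis could create fragmentation by themselves. They can shift assignments, but a high score would require many somatomotor regions to group with outside regions instead of their usual partners. This is among the most reproducible networks across people and acquisitions, with strong internal and bilateral correlations. Trial estimates also retain much of that shared fluctuation. I'd expect the mismatch to move a few border regions, perhaps around the insula or supplementary motor area, while leaving the core together.

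Next I wonder whether Louvain could cut the network at a different scale from the atlas. A high resolution setting might separate the face regions from the hand and foot regions. At ordinary settings, though, 223 regions usually yield a handful of large communities. That makes it likelier that the somatomotor network stays whole or merges with a neighbor, such as auditory cortex, and merging intact doesn't split its regions apart.

So I expect a low score, at or near zero and probably among the lowest of your networks. As a rough estimate, anywhere from none to a tenth or so of its regions might stray. I wouldn't read that small remainder as an effect of the memory task, but an unchanged somatomotor network should look largely intact.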